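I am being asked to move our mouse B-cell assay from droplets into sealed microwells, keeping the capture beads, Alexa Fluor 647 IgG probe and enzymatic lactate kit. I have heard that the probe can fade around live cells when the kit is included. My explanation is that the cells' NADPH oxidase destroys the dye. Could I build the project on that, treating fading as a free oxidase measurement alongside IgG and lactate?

I can't base the project on it. Oxidation is the likely explanation, but the oxidase is just one possible source. The kit's own reaction with something the cells secrete is another, so dimming doesn't measure enzyme activity.

The established effect is in droplets, with MAK064 and BALB/c or B1-8hi splenic B cells. Roughly 10–60% of occupied droplets fade, which makes their IgG unmeasurable. Sealed wells bring the same ingredients together, so I need to check mine.

I'll load cells plus kit, cells alone with the probe, and probe plus kit and lactate without cells, making sure to cover my most activated preparations. Pictures every ten minutes or so will give the time course, and vacant wells will show photobleaching.

I need the intensity of the entire well, since dividing bead signal by its surroundings could conceal a shared decline. Each well's percentage loss will be 100 times the difference between its first and lowest later intensity, divided by the first. Occupied wells without kit set the threshold, at their median loss plus three standard deviations. I won't simply borrow the roughly 10% used for droplets. Wells over the threshold get a flag and a look for tracking errors, and each condition gets a reported flagged fraction.

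Stable signal would clear the combination for use. Fading that also appears without cells would send me to another dye or kit, followed by a fresh live-cell test.

Would a scavenger settle the mechanism? I could try N-acetylcysteine, 10 mM at staining and 20 mM in the suspension, using the same probe with and without it. Even protection wouldn't identify the oxidant's source, and it might perturb the cells or lactate chemistry, so I'd exclude it from real measurements.

I'm dropping the oxidase readout. Where fading needs both cells and kit, I'll log flagged IgG as unmeasurable, preserve those wells' lactate to avoid the downward bias seen with droplets, and get population IgG from a parallel kit-free array.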